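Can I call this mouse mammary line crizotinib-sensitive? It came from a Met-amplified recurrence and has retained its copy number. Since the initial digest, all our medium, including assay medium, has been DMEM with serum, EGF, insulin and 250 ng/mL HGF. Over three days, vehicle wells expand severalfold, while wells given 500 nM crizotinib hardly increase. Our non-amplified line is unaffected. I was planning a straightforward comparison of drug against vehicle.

Yes, go ahead. That comparison misleads when amplified cells need HGF but receive only serum, EGF and insulin, because idle controls can make a working drug seem ineffective. Your cells have had HGF since plating, and your controls grow, so that problem is absent. Calculate log2(final count/starting count) for each well, compare drug with vehicle, and report sensitivity in your stated medium. Labs disagree on whether amplified lines need the ligand, so check wells without HGF before making the separate claim that yours depends on it.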